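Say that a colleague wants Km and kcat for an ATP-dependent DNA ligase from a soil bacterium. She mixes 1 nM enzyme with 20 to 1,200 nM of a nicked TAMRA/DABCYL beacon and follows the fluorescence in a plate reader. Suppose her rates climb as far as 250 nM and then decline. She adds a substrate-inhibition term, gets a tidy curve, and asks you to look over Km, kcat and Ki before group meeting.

The tidy curve does not establish that DNA inhibits this ligase. Beacon traces can lag from roughly 300 nM upward, giving falling apparent rates even when a gel assay shows no inhibition. Her Ki would then mislead, and an ordinary fit through all the points would pull Km and kcat down. That threshold comes from a single enzyme and beacon pairing, so she should locate her own.

Ask her to run 100, 225, 300, 600 and 1,200 nM beacon, reading every 5 seconds, beside enzyme-free dilutions of nicked and sealed beacon. Each rate is the initial fluorescence slope divided by the sealed-minus-nicked difference in calibration slopes, taken where the standards are linear.

She should then measure early product on a urea gel, using quencher-free substrate at the same concentrations. Product is fraction ligated × substrate concentration, since the fraction alone drops with ordinary saturation.

If gel rates also fall, real inhibition deserves consideration. If they hold up, she should drop Ki, fit v = Vmax[S]/(Km + [S]) only below the affected concentrations, and present kcat = Vmax/[E].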